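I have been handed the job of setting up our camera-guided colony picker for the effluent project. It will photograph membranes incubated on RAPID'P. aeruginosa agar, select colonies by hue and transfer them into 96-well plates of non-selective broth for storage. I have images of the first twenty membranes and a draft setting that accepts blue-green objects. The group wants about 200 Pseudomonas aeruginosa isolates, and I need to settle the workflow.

A colony growing on a membrane may be unable to grow on the agar underneath, and my camera cannot tell. I'll therefore put picks directly onto fresh RAPID'P. aeruginosa agar (41.5 °C, 21 ± 3 hours) and bank only blue, green or brown regrowth. That should cheaply shed a quarter while sparing nearly every true isolate.

My hue window must also admit brown, or I'll miss most targets and collect mainly bystanders. I'll budget 300 picks and identify survivors by MALDI-TOF, revising after the first run because that yield is only loosely established.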